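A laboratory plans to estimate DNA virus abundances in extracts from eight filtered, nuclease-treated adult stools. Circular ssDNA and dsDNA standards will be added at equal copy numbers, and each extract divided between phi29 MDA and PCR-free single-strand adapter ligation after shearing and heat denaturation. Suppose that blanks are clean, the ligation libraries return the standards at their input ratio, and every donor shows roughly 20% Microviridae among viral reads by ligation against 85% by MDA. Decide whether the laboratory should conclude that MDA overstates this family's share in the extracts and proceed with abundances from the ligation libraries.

Both libraries come from the same extract, so donor, filtration, nuclease treatment and extraction are shared. Those steps may distort the community relative to the original stool, but they cannot create a disagreement between two portions of one tube. What separates the portions is phi29 amplification on one side and shearing, denaturation and ligation on the other, and either route could respond to genome structure.

Microviridae have small, circular, single-stranded genomes, which phi29 copies very efficiently by rolling-circle amplification. An excess under MDA is therefore chemically expected. The competing explanation is that ligation loses these genomes, perhaps because small circles escape shearing and offer no ends to the adapters. Moving from 20% to 85% changes the odds from 0.25 to about 5.7, so that loss would have to be roughly 23-fold to explain the whole gap. The circular ssDNA standard faces the same need to be opened and ligated, in the same extract, yet it returns at its input ratio to the dsDNA standard. A loss of that kind and size is thereby excluded.

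Strand counting also differs between genome types, since a denatured duplex supplies two ligatable strands and a single-stranded genome supplies one. Even if this factor were overlooked entirely, correcting it would raise 20% only to about 33%. Genome length affects the conversion of reads to copies, but both percentages are read shares, so it does not undermine their comparison. Native genomes may differ somewhat from the standards in base composition, although without PCR there is little reason for that to produce so large an effect in all eight donors.

The two routes also use different reagents, which could contribute different contaminating DNA. Clean blanks remove that as a credible source of the extra reads.

The laboratory should conclude that MDA overstates the Microviridae share in these extracts and proceed with abundances from the ligation libraries.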